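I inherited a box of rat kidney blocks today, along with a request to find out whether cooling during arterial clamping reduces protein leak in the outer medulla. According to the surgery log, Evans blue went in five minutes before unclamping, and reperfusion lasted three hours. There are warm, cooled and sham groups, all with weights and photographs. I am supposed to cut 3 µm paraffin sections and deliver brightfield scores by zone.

My first thought is to count blue tubules, but what would a zero mean? Leaked dye can be invisible at this thickness even when the kidney looked like ink. Both clamped groups could score near zero, and I would miss any protection.

So I need albumin immunohistochemistry as my main readout. I will titrate the antibody until shams show only light staining in vessels and small droplets. Trapped blood can turn the DAB substrate brown by itself, so I will quench peroxidase and run no-primary and DAB-only slides from injured kidneys. Then I will score the percentage of tubules per zone with brown lumens or diffusely brown cytoplasm, ignoring vessels and droplets.

The dye still helps me. The photographs show overall leak, which should track my scores and the relative kidney weights. On neighboring unstained sections, blue red cells will tell me where blood entered after unclamping. Support for the disappearing color is thin, so I will also use those slides to see whether my albumin-positive tubules really look colorless.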